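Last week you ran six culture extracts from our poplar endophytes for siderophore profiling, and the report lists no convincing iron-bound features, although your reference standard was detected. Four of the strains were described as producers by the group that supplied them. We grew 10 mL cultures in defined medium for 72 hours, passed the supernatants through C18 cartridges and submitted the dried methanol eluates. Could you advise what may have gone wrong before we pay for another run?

The likeliest explanations are that the cultures produced little siderophore or that it was lost on the cartridges. Detecting our standard shows the instrument worked, but doesn't test either step.

Known producers still need iron starvation, and many defined media include iron. Omit it, use plastic or acid-washed flasks, and inoculate with washed cells from a low-iron preculture. A good producer can also make very little on a particular carbon source, so try glucose and succinate in parallel, plus the supplying group's substrate if different. Grow 50 mL and test on days 2, 3 and 5 with a chrome azurol S (CAS) assay against uninoculated medium. If the medium is rich in phosphate, which interferes with CAS, dilute both supernatant and blank fivefold in water.

Polar siderophores can pass straight through C18. Condition with methanol and then water, acidify the supernatant to about pH 3 with formic acid, and keep every fraction. Test these by CAS after removing methanol and neutralising. A negative starting supernatant points to the culture, while an active flow-through calls for a polymeric sorbent such as HLB, or HILIC analysis if it still isn't retained.

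If the eluate is active, the siderophores may have been iron-free during analysis, or lost their iron in an acidic mobile phase. Ask us to check the existing data for unbound forms, and next time split each extract, adding about 100 µM ferric chloride to half.

Before paying for all six, get the supplying group's growth conditions, since their evidence may come from plates only, and send one or two CAS-positive extracts with a processed medium blank.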